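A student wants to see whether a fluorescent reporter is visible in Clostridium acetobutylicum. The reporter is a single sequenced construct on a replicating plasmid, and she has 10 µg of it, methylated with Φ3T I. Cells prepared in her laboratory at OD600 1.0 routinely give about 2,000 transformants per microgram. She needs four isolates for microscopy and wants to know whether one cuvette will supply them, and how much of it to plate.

Colonies arise from cells that acquire the plasmid, survive and reach the plate. With efficiency E and DNA mass m, a pulse produces about E × m transformants. Plating a fraction f therefore gives C = E × m × f colonies, and obtaining N clones requires E ≥ N/m.

That threshold becomes demanding when a library makes N huge, or when a non-replicating vector adds a tiny probability of integration. Those cases call for harvesting fivefold more culture at OD600 0.2–0.25 and washing twice. The benefit is inconsistent across laboratories, so anyone adopting it should measure E with a control plasmid.

Here the plasmid replicates and N is four. The required efficiency is 4/10 = 0.4 per microgram, which her usual cells exceed 5,000-fold.

She should therefore harvest near OD600 1, wash once, pulse one cuvette and recover for one to three hours as usual. Plating 1% predicts 2,000 × 10 × 0.01 = 200 colonies, and another plate with 10% covers a poor day. She can then restreak and verify four.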